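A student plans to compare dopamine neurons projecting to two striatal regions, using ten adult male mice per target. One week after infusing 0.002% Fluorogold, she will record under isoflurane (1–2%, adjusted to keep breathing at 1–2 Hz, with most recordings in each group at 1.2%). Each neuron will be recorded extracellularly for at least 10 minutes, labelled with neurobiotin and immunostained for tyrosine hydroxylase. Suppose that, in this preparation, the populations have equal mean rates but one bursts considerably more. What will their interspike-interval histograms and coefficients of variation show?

The burstier population will have broader, more right-skewed interspike-interval histograms and higher coefficients of variation, while the mean intervals of the two populations will be about the same.

Neurons that seldom burst will show a single, fairly compact peak near the mean interval, for example around 250 ms at 4 Hz. Bursting neurons will show an excess of short intervals, often below about 80–100 ms, as an early peak or shoulder. Because their mean rate is the same, those short intervals must be balanced by longer ones, so pauses between bursts produce a long right tail. Strongly bursting cells may have two distinct peaks.

The coefficient of variation is the standard deviation of the intervals divided by their mean. With equal means, the wider distribution gives the larger value. Rough illustrative values are 0.2–0.4 for fairly regular cells and 0.6–1 or more for bursty ones, with some overlap between individual neurons. Ten minutes at 4 Hz supplies about 2,400 intervals, which is ample to describe each cell.

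Could adjusting the isoflurane create or hide this contrast? Anesthetic depth can affect dopamine neuron firing, but to do that it would need to differ systematically between the groups or vary enough to swamp a large difference. Here both groups are adjusted to the same breathing range, and most recordings in each are made at 1.2%. The occasional departures may add a little scatter, but should not change the comparison.

Calculating a histogram and coefficient of variation for each identified neuron, and comparing groups with neurons nested within mice, should therefore reveal a clear difference in firing pattern that mean rate alone would miss.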